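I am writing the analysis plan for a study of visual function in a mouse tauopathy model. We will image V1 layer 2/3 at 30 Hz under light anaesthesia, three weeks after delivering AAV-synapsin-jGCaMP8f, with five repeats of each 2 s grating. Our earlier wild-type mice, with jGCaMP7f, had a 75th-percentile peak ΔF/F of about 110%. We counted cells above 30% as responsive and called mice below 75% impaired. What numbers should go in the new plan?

The usual approach is to keep the old limits because both sensors are "fast", or to raise them because jGCaMP8f responds more to a single spike. Either would classify healthy mice as impaired. Under your conditions, jGCaMP8f peaks are only about 0.4 times those of jGCaMP7f. Visiting each cell every 33 ms misses brief maxima, and faster decay and a more linear response probably reduce build-up during sustained firing.

1. Align the analysis of old and new data. Subtract 0.7 times the neuropil trace, then compute (F − F0)/F0, taking F0 as the mean over the 0.7 s before onset. Use each cell's peak at its preferred grating, your five repeats and the same inclusion rules. Recalculate the old benchmark if anything differs.
2. Convert that benchmark, which is the change that matters most. Your 110% × 0.4 gives about 44%, far below your current impairment line. With jGCaMP8m you would multiply by about 0.85, and with jGCaMP8s by about 1.9.
3. Remove the 30% cell cutoff, which would reject many real responders. Require a stimulus-evoked increase by one-way ANOVA at P < 0.01. If you fit decay times, also require a trial-averaged peak four standard deviations above baseline.
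4. Set the impairment line from individual scores of wild-type littermates expressing jGCaMP8f. The conversion has a thin evidence base and supplies only a rough centre. Take your norm for the responsive fraction from these littermates too.
5. Estimate the sampling loss by imaging a smaller field at about 120 Hz, retaining every fourth frame and comparing peaks. Do the same for blank periods, because extra samples of noise also raise the maximum. Do not count on faster imaging to restore the old amplitudes.

State in the plan that the ratio must be remeasured if you change frame rate, stimulus, cell type or expression method, use awake mice, or score time-averaged responses.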